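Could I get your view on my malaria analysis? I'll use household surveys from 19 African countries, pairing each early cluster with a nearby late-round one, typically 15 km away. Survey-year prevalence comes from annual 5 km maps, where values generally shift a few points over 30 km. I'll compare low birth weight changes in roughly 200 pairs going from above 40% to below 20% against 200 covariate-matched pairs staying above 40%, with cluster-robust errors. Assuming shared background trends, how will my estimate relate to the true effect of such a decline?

A difference-in-differences takes the change in low birth weight where malaria fell and subtracts the change where it stayed high, so shared background trends drop out. Since the surveys sample new clusters each round, your pairing lets a nearby place stand in for the same place later.

That makes me wonder whether some of the apparent declines could just be geography, with the late cluster sitting somewhere that always had less malaria. But to qualify, a pair must drop by more than 20 points. Your maps shift only a few points over 30 km, and the typical pair is half that distance apart, so location might contribute a point or two. That could tip a borderline pair across a threshold, but nearly all of the drop must be change over time. Other local differences between paired clusters should mostly add noise, as they occur in both groups and have no obvious reason to favour one direction across 200 pairs.

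So, given shared trends, I'd expect your estimate to be centred close to the true average effect of that decline in the kinds of places that experienced it. If the decline lowers risk, those pairs will show a correspondingly larger fall in low birth weight than the matched pairs. Report that difference in percentage points with its cluster-robust confidence interval. I'd keep the pairing as you have it.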